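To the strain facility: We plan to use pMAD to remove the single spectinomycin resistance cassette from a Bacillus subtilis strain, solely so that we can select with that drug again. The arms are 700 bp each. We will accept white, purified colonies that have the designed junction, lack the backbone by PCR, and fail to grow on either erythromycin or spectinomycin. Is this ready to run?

Reply: Removing a gene from one site always raises the question of whether the tests could miss it at another. Some pMAD clones pick up a displaced copy of their target, which junction and vector checks overlook and which, if expressed, could preserve the function meant to be lost.

To mislead you, though, a working copy would have to escape your screen. Your target is itself a resistance gene, and the spectinomycin plate tests its activity wherever it sits. A clone that remains resistant is rejected, and a sensitive one already has the only property you need. Go ahead as written, and freeze a colony that passes.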